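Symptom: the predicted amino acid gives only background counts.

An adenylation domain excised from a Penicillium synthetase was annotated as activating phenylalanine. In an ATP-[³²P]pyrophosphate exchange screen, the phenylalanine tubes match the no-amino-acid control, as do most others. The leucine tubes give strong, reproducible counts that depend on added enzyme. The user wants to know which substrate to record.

Record leucine provisionally. Hydroxylamine trapping is called for when a domain is silent across the entire panel, since an enzyme that effectively only runs forwards cannot label ATP. Here the leucine counts show that this protein exchanges readily, so that extra screen is unnecessary. Fungal sequence predictions are often wrong.

Subtract the blanks and express each result as 100 × net counts / net leucine counts. Then proceed to the normal confirmation by checking carrier loading by intact mass and comparing the assignment with the peptide product.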